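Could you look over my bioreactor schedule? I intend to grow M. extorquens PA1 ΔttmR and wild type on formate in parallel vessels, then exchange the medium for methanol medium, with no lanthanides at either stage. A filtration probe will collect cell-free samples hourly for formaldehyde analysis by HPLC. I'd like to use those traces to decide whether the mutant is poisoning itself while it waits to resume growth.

Add whole-broth samples from both vessels throughout the lag, so that you can measure internal formaldehyde and survival. Your probe samples only the medium. After this switch, ΔttmR reaches several times the wild-type level there while staying viable with a normal internal pool, and the precision of HPLC can't reveal that difference.

Begin the methanol phase at an OD600 of 0.2. At each draw, plate dilutions and spin 5 mL at 16,000 × g. Remove the liquid, bead-beat the pellet in a recorded volume of Tris-saline with cooling between rounds, and assay the cleared lysate with Purpald against matched standards. The internal concentration is lysate concentration × resuspension volume ÷ total cell volume. Confirm recovery with one spiked lysate, and multiply the HPLC concentration by the volume of medium left on the pellet to estimate carryover.

Report the HPLC traces as release. Attribute poisoning to the mutant only if its internal pool climbs above that of the control vessel while its colony counts drop.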